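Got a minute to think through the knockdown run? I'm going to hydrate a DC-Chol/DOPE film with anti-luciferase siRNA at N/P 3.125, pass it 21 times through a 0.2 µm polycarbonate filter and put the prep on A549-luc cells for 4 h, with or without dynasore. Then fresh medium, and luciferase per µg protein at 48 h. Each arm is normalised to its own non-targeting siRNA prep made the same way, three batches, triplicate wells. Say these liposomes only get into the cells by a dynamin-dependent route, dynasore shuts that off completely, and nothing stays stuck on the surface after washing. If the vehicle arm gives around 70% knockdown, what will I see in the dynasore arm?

Let's follow the siRNA from the film to the cytoplasm. At N/P 3.125 we have about three amines per phosphate, so most of it should associate with lipid. We may lose some material on the filter, but both arms get the same prep, and 70% knockdown with vehicle tells us that enough survives.

Could some siRNA stay free and give us a second way in? Some may well be unbound, especially as DC-Chol is not fully protonated. But to change our answer, it would have to silence appreciably on its own. Naked, ordinary siRNA is a large polyanion that barely reaches the cytoplasm of A549 cells at transfection doses, and we remove it after four hours. So it slightly lowers our packaged dose without adding meaningful knockdown.

Next we have the 44 hours after dynasore comes off. The block is reversible, so endocytosis restarts, and any liposomes waiting on the surface could then enter and silence. That could erase much of the difference between the arms, but we've stipulated that washing leaves none. With nothing internalised during the block and nothing left outside, the recovered cells have nothing to take up.

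Finally, dynasore or the lipid might alter growth or luciferase expression. We divide by protein and then by a non-targeting prep that had the same drug and lipid exposure, so those effects should largely cancel, even if the raw counts differ between arms.

So we should see essentially no knockdown with dynasore: luciferase per µg protein at about 100% of its own non-targeting control, within experimental scatter, against about 30% in the vehicle arm.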